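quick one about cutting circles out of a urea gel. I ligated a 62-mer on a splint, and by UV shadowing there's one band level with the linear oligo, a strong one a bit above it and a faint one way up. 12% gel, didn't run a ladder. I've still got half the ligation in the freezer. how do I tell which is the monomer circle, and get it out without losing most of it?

The strong band just above the linear oligo is very likely your monomer circle, since circles this size usually lag on a 12% urea gel. The faint high band is probably a dimer or larger multimer.

To check, digest a tenth of your frozen ligation with about 10 U of exonuclease I and 50 U of exonuclease III for an hour at 37 °C. Run it beside undigested ligation, linear oligo and a denatured ladder, and stain with SYBR Gold. Only circles survive, and the fastest survivor should be the monomer. If the strong band disappears, it was probably linear dimer, so religate at 0.1 to 1 µM to favor circularization.

For recovery:

- Cut tightly and shadow for only a few seconds, because UV damages the template.
- Crush the slice and rotate it overnight in 400 µL of 0.3 M sodium acetate with 1 mM EDTA, then elute again for two hours.
- Remove the gel with a spin filter, add 20 µg of glycogen and three volumes of ethanol, and chill for an hour at −20 °C.
- Spin at full speed for 30 minutes and rinse gently with cold 80% ethanol.

Expect half or more back. Avoid standard PCR cleanup columns, which lose much of anything this small.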